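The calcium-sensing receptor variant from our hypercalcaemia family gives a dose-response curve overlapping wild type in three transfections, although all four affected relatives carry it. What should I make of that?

The variant behaves normally in this assay, but that doesn't yet make it benign. If the family has convincing familial hypocalciuric hypercalcaemia, my first suspicion is a mild defect hidden by overexpression. However, four affected carriers provide only modest evidence, since three informative meioses would give that pattern by chance about one time in eight.

I'd consider these explanations in order:

1. The assay may be masking a defect. Run a known mild inactivating variant alongside yours, which is the quickest test of sensitivity. Reduce receptor DNA five- to tenfold, keeping total DNA constant, and sample calcium from 0.5 to 10 mM with close spacing around the EC50. Compare surface expression and absolute responses, because normalising each curve to its own maximum hides reduced output.

2. The variant may be a bystander. Check its gnomAD frequency, and make sure testing covered CASR deletions, AP2S1 and GNA11. Genotype and measure calcium in more relatives, including apparently unaffected ones. Review PTH and the calcium to creatinine clearance ratio too. A ratio below 0.01 supports the diagnosis, whereas one above 0.02 favours primary hyperparathyroidism and testing of MEN1, CDC73 and GCM2.

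3. The variant may disrupt splicing, which a cDNA construct cannot reveal. Run SpliceAI and follow up a plausible prediction with a minigene, since CASR is poorly expressed in blood.

4. The defect may affect a pathway you haven't measured. Some variants alter ERK signalling and calcium mobilisation differently, so add whichever readout is missing.

5. The cells may be too forgiving. Protein-production lines such as HEK293 derivatives can give a defective receptor normal signalling and surface expression, possibly by folding it better. This is uncertain for CaSR, but if you used one, compare the variant with wild type in a non-production line, ideally parathyroid or renal tubular. Include a mild folding mutant, since a binding-defective control cannot reveal this problem.

Before another transfection, sequence the actual plasmid prep you used, because three repeats with mislabelled wild type would look exactly like this. Then do the low-DNA comparison while the genetics is reviewed, and try the second cell type if that shows nothing. If the variant remains normal in both and your mild controls shift, report no functional defect detected under those conditions. Unless other evidence settles it, it remains of uncertain significance, and relatives should be assessed by their biochemistry.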